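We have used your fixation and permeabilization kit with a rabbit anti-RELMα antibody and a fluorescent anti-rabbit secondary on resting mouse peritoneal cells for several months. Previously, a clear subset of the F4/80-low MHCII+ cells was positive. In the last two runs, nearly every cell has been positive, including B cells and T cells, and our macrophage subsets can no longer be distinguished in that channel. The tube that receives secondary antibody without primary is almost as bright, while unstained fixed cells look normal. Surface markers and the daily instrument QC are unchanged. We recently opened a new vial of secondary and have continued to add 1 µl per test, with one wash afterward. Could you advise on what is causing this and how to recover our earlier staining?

The most likely cause is nonspecific binding by the new secondary, probably because it is too concentrated at 1 µl per test. Your bright secondary-only control shows that the background does not require the RELMα antibody, and the normal unstained cells rule out autofluorescence. Permeabilized cells retain excess antibody readily, and one wash leaves little margin.

Please compare the two vials' concentration, product number and cross-adsorption details, since the same volume may now deliver much more antibody. Spin the new vial at about 10,000 g for five minutes to remove aggregates, then titrate it at 1:200, 1:500, 1:1,000, 1:2,000 and 1:4,000 in 100 µl. For comparison, 1 µl in that volume is 1:100. Run each dilution with and without primary, and include the old vial if any remains. Choose the dilution that best separates the positive macrophages from B and T cells, which serve as internal negatives.

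Before adding the primary, block for 15 to 30 minutes with Fc block and 5% normal serum from the secondary's host species. Avoid rabbit serum, which the secondary would detect. Dilute both antibodies in permeabilization buffer and wash three times in that buffer after each, allowing a few minutes per wash. Saponin-based permeabilization is reversible, so washing in ordinary staining buffer can trap antibody inside the cells.

If the background persists at dilutions that lose the specific signal, test the secondary on cells without surface antibodies. A clean result means it is cross-reacting with your rat or hamster antibodies, and you need a highly cross-adsorbed secondary, ideally an F(ab')2 fragment. If those cells are still bright, request a replacement lot. If the old vial now fails too, prepare fresh permeabilization buffer and send us the kit lot number.

A directly conjugated anti-RELMα antibody is a good fallback that removes the secondary altogether. The last two runs should remain usable for surface markers, provided the bright channel has not distorted compensation, but their RELMα measurements need repeating.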